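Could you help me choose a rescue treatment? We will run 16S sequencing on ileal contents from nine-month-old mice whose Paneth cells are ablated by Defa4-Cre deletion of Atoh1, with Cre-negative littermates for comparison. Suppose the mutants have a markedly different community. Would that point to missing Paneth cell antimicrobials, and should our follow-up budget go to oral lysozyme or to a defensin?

An ileal community profile reflects everything the epithelium supplies, including mucus. Aging mice of this cross lose all small intestinal secretory lineages while retaining colonic specification, so a shift at nine months would not single out antimicrobials. Before buying either protein, fix ileum and colon from the sequenced mice and count Paneth, goblet, enteroendocrine and tuft cells in both genotypes. If Paneth cells alone are absent, go on to test their products. If the others are depleted, design the follow-up around general secretory cell loss in the small intestine.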